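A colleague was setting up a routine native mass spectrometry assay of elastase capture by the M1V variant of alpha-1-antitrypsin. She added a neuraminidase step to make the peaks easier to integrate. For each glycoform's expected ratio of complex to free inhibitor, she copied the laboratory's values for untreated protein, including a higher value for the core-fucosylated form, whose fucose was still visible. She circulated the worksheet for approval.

Use one expected ratio for matching mono- and non-fucosylated forms of desialylated M1V, and reserve separate values for sialylated material. The copied values overpredict the fucosylated form's relative binding. Core fucose appears to work by repositioning the glycan's sialylated tips, so removing them abolishes its advantage even though the fucose remains. That mechanism is inferred.

Confirm the shared value by assaying treated and untreated aliquots at one substoichiometric elastase dose, at least three times independently. After digestion, the paired ratios should agree within assay tolerance. Repeat this check for every new protein or variant.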